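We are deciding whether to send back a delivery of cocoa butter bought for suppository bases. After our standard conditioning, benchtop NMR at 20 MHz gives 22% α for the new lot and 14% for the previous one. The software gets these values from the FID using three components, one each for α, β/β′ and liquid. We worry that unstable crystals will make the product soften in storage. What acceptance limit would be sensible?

Both lots could contain no α at all. Three-component fits can label β/β′ signal as α in amounts this large, so set no limit yet.

Acquire a 100 µs FID with a CPMG train, and solve for non-negative amplitudes across these ranges. Allow α only Gaussians, exp[−½(t/T)²], of 11–13 µs. Let β/β′ have 17–45 µs exponentials alongside sincs, sin(At)/(At), with A = 0.145–0.190 rad/µs, damped by exp[−½(Bt)²] with B near 0.060–0.067 µs⁻¹. Include exponentials for semisolid (50 µs–2 ms) and liquid (2 ms–1.2 s).

Compare each class's share across replicates. The shares are approximate, so get diffraction before rejecting anything.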